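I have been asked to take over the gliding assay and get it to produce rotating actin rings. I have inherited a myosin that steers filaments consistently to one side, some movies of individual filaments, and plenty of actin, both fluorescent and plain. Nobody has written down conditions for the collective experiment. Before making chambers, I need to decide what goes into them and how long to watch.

My instinct is to pack the surface, since rings come from collisions. But the filaments will start out streaming in the direction I perfused, and they need to peel away before they can close a loop. Crowding apparently makes that harder. At several times the right density I could wait over half an hour and still be looking at a field without rings. So my main job is to hold the density near 15 filaments/µm², inside the 5–20 range where straight-gliding actin begins moving collectively.

First I'll check the motor on sparse filaments, adding more myosin until the curvature levels off. Dividing 115 by that curvature in degrees/µm gives a circle diameter in µm, and I should expect rings to be somewhat larger. If the paths barely bend, this motor may never make rings.

Next I'll try 2.4 µM plain filamentous actin with a small, known fraction of fluorescent filaments. I'll let it attach without ATP and wash out the excess, because dense actin delivered along with ATP tends to keep streaming. The fluorescent count, divided by area and then by that fraction, will tell me the true density. I'll leave out methylcellulose, since 0.5% or more can destabilise rings. Pipetting gently seems sensible, though its benefit is untested.

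Then I'll add ATP and start filming immediately, keeping the light dim. If the motor is fast, 15–20 minutes should do, and I'll count after ten so that short-lived rings have gone. If it is slow, I should book 60–90 minutes.

I'll accept rings that hold their position and turn the same way as single filaments, tolerating around one backward filament in ten. Lasting streams mean I should load less and inspect my wash. Solitary circling means I should load more.

Fifteen is only a starting value with narrow support, so I'll bracket it and recalibrate whenever the motor, filament length or additives change.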